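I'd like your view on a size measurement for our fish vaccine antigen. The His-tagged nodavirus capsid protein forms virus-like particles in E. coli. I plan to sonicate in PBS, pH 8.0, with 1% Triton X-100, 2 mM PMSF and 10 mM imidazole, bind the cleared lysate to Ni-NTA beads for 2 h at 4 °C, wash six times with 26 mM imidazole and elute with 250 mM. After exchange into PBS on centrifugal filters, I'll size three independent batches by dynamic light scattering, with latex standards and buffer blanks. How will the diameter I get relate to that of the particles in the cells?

The main question is whether purification changes the particles or selects an unusual subset. A nodavirus shell has its diameter set by subunit geometry, normally 180 copies in an icosahedral lattice, and it has no lipid envelope for Triton to strip. Ordinary cooled sonication, imidazole and PBS at pH 8 should leave it largely intact. Nickel beads favour accessible tags, but that would shift the size substantially only if the cells contained distinct particle classes with different tag exposure, and nothing here suggests that.

Residual Triton could matter because its micelles, roughly 10 nm across, can be retained by centrifugal filters. However, six washes should remove most of it if they are detergent-free, and the much larger capsids will dominate the scattering.

Aggregation during concentration is the likeliest nuisance, and latex standards and blanks would not reveal it. Light scattering weights large objects heavily, so even a small aggregated fraction can raise the Z-average. It should usually show up as a broad distribution or a second peak. Spin the samples before reading, and check that the polydispersity index is low, ideally around 0.1, and that dilution leaves the size unchanged.

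I expect your main peak to represent the particles in the cells well, at roughly 35–40 nm. It will probably be a few nanometres above a shell diameter measured by electron microscopy, because the hydrodynamic diameter includes surface protrusions and associated water. Report it as the hydrodynamic diameter of the purified particles.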